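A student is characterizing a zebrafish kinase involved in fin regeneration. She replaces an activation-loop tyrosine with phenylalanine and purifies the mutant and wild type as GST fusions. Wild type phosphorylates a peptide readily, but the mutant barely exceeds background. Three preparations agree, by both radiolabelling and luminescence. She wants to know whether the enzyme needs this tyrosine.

**Does the active wild type clear the tag of blame?**

No. Wild type can tolerate both GST and MBP while a mutant works with only one. How often this happens is unknown.

**What do her repeats establish?**

They establish how the GST construct behaves, since every preparation and readout used it.

**What should she do next?**

She should assay both proteins as GST fusions, as MBP fusions and with tags removed. Within each format, she subtracts a kinase-dead control's rate from both and divides mutant by wild type. Only consistently near-zero ratios justify "required in vitro."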